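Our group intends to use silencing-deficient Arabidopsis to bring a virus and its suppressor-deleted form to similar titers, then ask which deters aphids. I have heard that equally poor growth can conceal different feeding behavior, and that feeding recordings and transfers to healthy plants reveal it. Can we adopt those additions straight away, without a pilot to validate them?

Yes, adopt them now. With Myzus persicae US1L and cucumber mosaic virus Fny in dcl2/4, they expose what weighing misses: both viruses depress growth, yet only the deletion reproduces normal deterrence. Other combinations may behave differently, and the full experiment will check yours.

Put mock, intact and deletion treatments on normal and mutant plants in a single batch, and confirm titers. Measure growth, phloem ingestion and recovery on healthy wild-type plants against each genotype's mocks. Accept a treatment as representing normal infection only when it matches intact virus in normal plants.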